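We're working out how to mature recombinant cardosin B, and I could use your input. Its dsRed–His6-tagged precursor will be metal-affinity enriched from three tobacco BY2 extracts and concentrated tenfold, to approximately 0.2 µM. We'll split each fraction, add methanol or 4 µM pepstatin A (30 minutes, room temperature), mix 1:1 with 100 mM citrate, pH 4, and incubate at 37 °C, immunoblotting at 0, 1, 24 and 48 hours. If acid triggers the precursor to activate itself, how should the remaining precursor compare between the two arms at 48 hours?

After mixing, we have about 0.1 µM precursor and 2 µM pepstatin, a twentyfold excess even if every molecule activates. Could enough activity escape over 48 hours to erase the difference? Pepstatin is fairly stable and typically binds this protease family at nanomolar concentrations or below. Taking a rough inhibition constant of 1–10 nM, we retain 0.05–0.5% of activity, equivalent to at most about 15 uninhibited minutes. That matters only if normal processing takes minutes, which our one-hour sample would flag.

We should also consider that the propeptide can shield the active site during preincubation. However, pepstatin is still present when acid opens that site. An initial intramolecular clip might escape and slightly shift the band, but further maturation and cleavage of other precursor molecules should be strongly suppressed.

If activation is autocatalytic, we should therefore see substantially more precursor with pepstatin at 48 hours, probably near its starting level, while the methanol arm loses precursor and gains processed forms. Similar, gradual loss in both arms would point towards a co-purifying, pepstatin-insensitive protease, since inhibitor escape would be a poor explanation at this excess.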